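Faint staining with the antibody MEM154 seems to say that a cell lacks the V variant of the receptor CD16A. That reading works for donor natural killer cells, but engineered lines carrying V can also stain faintly, probably because they display much less receptor.

Likewise, a feeding rat may ignore every filament in a set meant for paws when these are pressed against its chin. The chin is not numb, and stiffer filaments usually provoke withdrawal. Both tests, tuned on a ready responder, can make a weaker one look blank.

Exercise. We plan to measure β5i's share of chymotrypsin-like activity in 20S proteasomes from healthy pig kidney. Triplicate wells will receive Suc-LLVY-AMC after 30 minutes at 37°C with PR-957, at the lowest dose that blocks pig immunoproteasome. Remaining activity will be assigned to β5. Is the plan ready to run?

Solution. One target sets the test strength for all, so any that need more will be scored as absent. Immunoproteasome corresponds to the donor cells and paws. The weak responder may be the β1–β2–β5i intermediate, which in human material needs more PR-957 than other β5i-containing forms. If pig kidney is similar, β5i will be underestimated and β5 overestimated.

That is only a suspicion in pigs, so check first. Unlike filament force, the dose has a specificity limit, because excess inhibits β5. Titrate the sample, with pig standard proteasome, immunoproteasome and both intermediates (β1–β2–β5i and β1i–β2–β5i), from 10 nM to 10 µM. Choose a dose that blocks β1–β2–β5i while sparing standard proteasome. Without that reference, use the highest dose that spares standard proteasome and report a lower bound.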